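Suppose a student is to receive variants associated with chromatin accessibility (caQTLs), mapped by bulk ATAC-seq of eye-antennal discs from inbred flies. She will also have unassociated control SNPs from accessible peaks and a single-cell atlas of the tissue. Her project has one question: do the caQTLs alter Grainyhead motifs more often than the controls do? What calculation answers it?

Each SNP has two alleles, so its surrounding sequence has two Grainyhead motif scores. Compute both with Cluster-Buster, and call the motif altered when they differ by more than 3 in either direction.

Some SNPs alter a motif just because of where they happen to fall, and the controls measure that background. Let a and b be the numbers of caQTLs that do and do not alter it, and let c and d be the corresponding control counts. If altering the motif is unrelated to accessibility, a/b should be close to c/d. The odds ratio, ad/bc, should then be near 1, and Fisher's exact test assesses any departure.

Counting over all peaks falls short when the aim is to discover the range of motifs involved in this disc, because many appear only within the regions characteristic of a cell population. Her question, however, concerns Grainyhead alone, whose strong signal the pooled comparison detects. Finding other motifs would leave her answer unchanged. She should build one table across all peaks and report its odds ratio and P value.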